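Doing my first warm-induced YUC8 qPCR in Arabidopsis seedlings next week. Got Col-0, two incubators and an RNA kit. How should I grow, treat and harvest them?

Shift week-old seedlings from 20 to 28 °C for three hours.

1. Sow sterilised seed on half-strength MS now and stratify for three days.
2. Grow at 20 °C in long days at about 60 to 80 µmol/m²/s.
3. Two hours after dawn, move half the plates to the prewarmed, equally lit incubator, unstacked. Handle the controls similarly.
4. Harvest both sets together, since expression varies through the day. Pool 20 to 30 seedlings per plate, with four plates per temperature, and freeze in liquid nitrogen within a minute of removal.
5. Extract, treat with DNase, and normalise to PP2AA3 and UBC21, including controls without reverse transcriptase.

Expect a modest induction of a few fold. Include IAA19 as a positive control, and leave spare plates for three days to confirm elongation.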